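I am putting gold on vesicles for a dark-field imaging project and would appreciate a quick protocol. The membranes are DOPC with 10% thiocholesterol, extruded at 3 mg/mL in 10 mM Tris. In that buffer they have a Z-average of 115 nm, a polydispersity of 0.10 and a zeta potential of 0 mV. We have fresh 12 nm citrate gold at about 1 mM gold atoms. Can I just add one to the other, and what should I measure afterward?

Yes, go ahead and mix them. Trouble arises when an anionic lipid, such as the phosphate-bearing thiol DPSH, makes vesicles repel citrate gold in low salt. Thiocholesterol is uncharged and your vesicles read 0 mV in the working buffer, so that barrier is absent.

Start with 220 µL of colloid on the stirrer, introduce 100 µL of vesicles, and leave them stirring at room temperature for two hours. Try a few neighboring ratios and choose the heaviest loading that shows no aggregation.

Then run light scattering on the product, the untreated vesicles and the colloid. You want the Z-average to grow by around two gold diameters while the distribution remains a single peak, with polydispersity of about 0.2 or less. Movement of the fitted vesicle peak is insufficient by itself.

The loading will depend on how accessible your thiols are, so let those measurements guide the ratio. Run plain DOPC vesicles alongside as well, since gold can adsorb to them, before you attribute the attachment to sulfur.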